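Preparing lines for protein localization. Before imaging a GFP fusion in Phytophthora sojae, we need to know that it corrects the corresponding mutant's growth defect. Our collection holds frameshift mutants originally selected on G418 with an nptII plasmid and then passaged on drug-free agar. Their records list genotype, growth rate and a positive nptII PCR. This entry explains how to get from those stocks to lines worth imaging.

1. Keep PCR-positive stocks, because fully silent nptII does not prevent a fresh copy from conferring resistance.
2. Reject any showing even faint growth on 50 μg/ml G418, because partial silencing produces many false transformants.
3. Require undetectable nptII transcript by RT-PCR, with actin and resistant-line controls, because expression determines background.
4. Require plasmid-free protoplasts to regenerate well without G418 and never with it, because few recipients have been validated.
5. Introduce the fusion with fresh nptII and select at the same concentration. Verify genotype and expression before imaging, because resistance guarantees neither.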